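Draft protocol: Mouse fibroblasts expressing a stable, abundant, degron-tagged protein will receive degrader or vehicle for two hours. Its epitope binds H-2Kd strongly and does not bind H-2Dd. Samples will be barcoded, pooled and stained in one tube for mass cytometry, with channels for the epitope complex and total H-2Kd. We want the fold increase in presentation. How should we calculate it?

Comments: Uneven staining between tubes is no concern, since the samples share one.

The open issue is whether the obvious yardstick, total H-2Kd, is independent of treatment. Scaling by something that does not behave as assumed writes its behaviour into the answer. In RNA sequencing, dividing every gene by library size leaves false trends in genes that do not grow in proportion to it.

Here the yardstick may grow with the signal, hiding some induction. Peptide supply probably limits surface class I, so destroying a plentiful antigen can lift its presenting allotype's total. That is known from just one macrophage line, so check it in these fibroblasts.

1. Barcode antigen-free fibroblasts, with and without degrader, into the pool.
2. Add an H-2Dd-specific antibody.
3. Subtract antigen-free background from the complex signal, then divide treated by vehicle. Report totals separately.
4. Accept a rise in H-2Kd as consistent with added peptide if H-2Dd and the antigen-free cells stay level.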